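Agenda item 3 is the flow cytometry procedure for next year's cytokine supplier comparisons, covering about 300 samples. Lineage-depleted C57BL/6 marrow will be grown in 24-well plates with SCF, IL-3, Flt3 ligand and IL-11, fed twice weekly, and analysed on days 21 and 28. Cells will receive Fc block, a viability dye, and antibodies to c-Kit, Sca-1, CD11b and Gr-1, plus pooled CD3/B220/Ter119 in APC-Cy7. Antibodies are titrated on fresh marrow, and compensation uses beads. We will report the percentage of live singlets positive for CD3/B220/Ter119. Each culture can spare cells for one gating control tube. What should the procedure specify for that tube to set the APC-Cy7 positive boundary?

The boundary has to suit what will be in these wells after three or four weeks. SCF and IL-3 will favour mast cells and myeloid cells, including macrophages, and without IL-7, Notch ligand or erythropoietin, I would expect very few true T, B or erythroid cells. Even a modest false signal could therefore make up most of your reported percentage.

The usual choice is a fluorescence-minus-one tube, which captures autofluorescence and spreading from the other dyes. Both matter in large, granular cultured cells, but that tube contains no APC-Cy7 conjugate, so it cannot show the conjugate sticking. Cyanine tandems can bind monocytes and macrophages through the dye, partly via CD64, which ordinary CD16/32 block does not reliably cover. You are pooling three such reagents, and titration on fresh marrow says little about their background on these cells. If suppliers' cytokines yield different proportions of macrophages, that binding could masquerade as a difference in lineage output.

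Filling the empty channel with irrelevant APC-Cy7 antibodies retains the autofluorescence and spreading information while adding an estimate of that binding. Isotype controls are imperfect because dye loading and stickiness vary between reagents, so they need matching by mass and preferably by manufacturer. Here, that imperfection is smaller than the risk of omitting the dye altogether.

Bead compensation is reasonable provided it uses the actual staining conjugates. Tandem breakdown mainly sends signal into APC, and the viability gate already removes sticky dead cells, so neither changes the choice of tube.

Specify each culture's own cells with Fc block, viability dye and the full panel, replacing CD3/B220/Ter119 with APC-Cy7 isotype controls matched to each antibody's isotype, concentration and manufacturer. Set the boundary at that tube's 99.9th percentile of live singlets on each analysis day. Nonspecific tandem binding is unproven in your cultures, but I am fairly confident it is too large a risk for an empty-channel control.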